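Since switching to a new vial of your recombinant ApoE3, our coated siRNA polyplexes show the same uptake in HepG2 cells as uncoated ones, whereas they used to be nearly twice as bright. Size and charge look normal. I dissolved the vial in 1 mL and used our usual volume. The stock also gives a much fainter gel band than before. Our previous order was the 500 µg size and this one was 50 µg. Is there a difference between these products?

The difference is most likely just the amount in the vial. Dissolving 50 µg in 1 mL gives 50 µg/mL, whereas 500 µg in the same volume gives 500 µg/mL. If you reconstituted both that way, your usual volume now delivers a tenth as much ApoE3. That explains both the faint band and the lost uptake advantage, and size and charge can look normal with so little coating.

You have three ways to restore the original dose:

- You can add ten times the volume of your current stock, if the formulation has room. Reduce the other buffer accordingly and include a matched buffer control, since extra salt can alter polyplexes.
- You can dissolve a new 50 µg vial in 100 µL, or a 500 µg vial in 1 mL, provided the datasheet permits 0.5 mg/mL. This is my preference because it best reproduces your earlier conditions.
- You can concentrate the current stock in a 10 kDa centrifugal filter, but losses can be substantial with so little protein, so measure the concentration afterwards.

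To confirm, run equal calculated masses on a gel, for example 20 µL of new stock beside 2 µL of old, if any remains. Each contains 1 µg and should give a similar Coomassie band. Then repeat the HepG2 uptake with uncoated particles and the corrected dose, which should bring back the roughly twofold gain.

If the band is still weak, some protein may have stayed on the cap or stuck to the plastic. If the bands match but uptake doesn't recover, compare the formulation details on the two certificates of analysis and send us both lot numbers with your gel and uptake results, so that we can look into a lot difference.

Spin new vials briefly before opening, and freeze single-use aliquots in low-binding tubes. It also helps to write the protocol as µg of ApoE3 per µg of siRNA, so that it carries over between pack sizes.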